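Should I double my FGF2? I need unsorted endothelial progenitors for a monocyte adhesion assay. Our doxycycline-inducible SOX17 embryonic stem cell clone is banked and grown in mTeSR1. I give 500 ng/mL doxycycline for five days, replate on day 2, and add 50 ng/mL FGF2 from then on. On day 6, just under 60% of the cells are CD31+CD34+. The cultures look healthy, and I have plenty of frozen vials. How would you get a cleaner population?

Best answer: Leave the FGF2 alone, because its benefit levels off around 25 ng/mL. Your most promising change comes before day 0. The maintenance medium affects how completely cells convert, and adapting them to albumin-free E8 can lift purity from around 60% to around 90%. Albumin might explain this, but the media differ in other ways too.

1. Thaw a vial with Y-27632 overnight. You can let the cells recover in mTeSR1.
2. Move them to E8 for several passages before banking or inducing. Try three, since no minimum is established. Keep a sister culture in mTeSR1.
3. On day 0, switch both to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Keep your five-day exposure, as short pulses reduce conversion.
4. On day 2, dissociate and replate at lower density, which helps the cells become VE-cadherin-positive.
5. Supply 25–50 ng/mL FGF2 from day 2 until harvest. SOX17 alone gives little CD31, and neither VEGF nor EGF is a good substitute.
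6. Measure CD31/CD34 co-staining and VE-cadherin on days 5–8, alongside controls lacking doxycycline or FGF2. Compare the media on matching days and choose your harvest day from those readings. Always include CD31, because the other two markers can appear in incompletely converted cells.
7. For longer culture, use EGM-2 with SB431542. Expect CD34 to fade while CD31 and VE-cadherin remain.
8. Confirm acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. The last matters especially for your adhesion assay.

The E8 advantage rests on one embryonic line in one laboratory, and some lines may convert well without adaptation. Your sister culture will show how much this clone gains. If E8 comes out ahead, bank the adapted cells and start future runs from them.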